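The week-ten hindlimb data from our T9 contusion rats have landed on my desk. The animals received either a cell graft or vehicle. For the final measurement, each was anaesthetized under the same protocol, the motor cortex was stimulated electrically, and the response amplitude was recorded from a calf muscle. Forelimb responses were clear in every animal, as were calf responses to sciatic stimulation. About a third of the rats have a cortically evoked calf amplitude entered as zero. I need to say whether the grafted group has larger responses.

These responses were evoked under anaesthesia, so the rats had no choice about taking part. That settles how I read the zeros.

On a voluntary task such as the Rotarod, a pile of zeros after thoracic injury would worry me. Some rats cannot stay on and others never try, and giving both 0 s blurs the group comparison. There I would want attempts recorded separately from performance, using a criterion agreed beforehand.

Willingness plays no part in this recording. The forelimb responses show that cortical stimulation worked, and the sciatic responses show that the calf muscle and its electrodes worked. A zero therefore means that no detectable response reached the muscle under our conditions, which is a real outcome. Removing those animals would make conduction look better than it is.

I will keep every zero and compare the groups in the usual way, with one amplitude per rat and a Mann–Whitney test that allows for ties. I will plot all the values and give the proportion with a detectable response in each group.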